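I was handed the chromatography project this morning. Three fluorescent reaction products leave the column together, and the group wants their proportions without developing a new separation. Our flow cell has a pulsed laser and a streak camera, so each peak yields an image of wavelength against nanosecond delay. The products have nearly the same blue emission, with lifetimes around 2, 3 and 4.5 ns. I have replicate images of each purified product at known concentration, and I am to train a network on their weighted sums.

What would the network actually learn? If I scale each image by one number, the slight color differences survive and offer an easy shortcut. Any small spectral distortion in a real peak would then be reported as composition, while my synthetic test scores stayed excellent. I want it reading decay shapes, so every wavelength needs the same starting height.

I need standards measured in the eluting mobile phase. I will subtract background, crop from the decay maximum, and divide by concentration at matched exposure. Then I will sum varied replicates across all proportions. Summing has to come first so that brightness weights the decays correctly.

Next I will cut the faint wavelengths where replicate lifetimes turn erratic, using the same cut everywhere. I will divide each surviving decay by its own peak height, smoothed across wavelength, and flatten the image. Real peaks get the same treatment.

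I have little evidence about how well this carries over to our detector. I will inject known blends, compare both scalings, and look especially for a minor product going missing.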